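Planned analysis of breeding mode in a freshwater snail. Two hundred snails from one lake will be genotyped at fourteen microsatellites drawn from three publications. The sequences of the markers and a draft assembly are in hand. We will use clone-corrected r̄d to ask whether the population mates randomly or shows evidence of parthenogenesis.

We will first locate the markers with blastn. Differently named microsatellites overlap in one fungal panel, and any similar overlap here would probably inflate r̄d, which assumes unlinked loci. If markers overlap or lie close together, we will try keeping one per group, redefine genotypes, clone-correct again and test with 999 permutations, then repeat with the alternative members. Agreement with the full panel will be reported as robust to pruning. Otherwise, we will assess lost power by dropping equally many unrelated markers instead, and report the pruned result with that assessment.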